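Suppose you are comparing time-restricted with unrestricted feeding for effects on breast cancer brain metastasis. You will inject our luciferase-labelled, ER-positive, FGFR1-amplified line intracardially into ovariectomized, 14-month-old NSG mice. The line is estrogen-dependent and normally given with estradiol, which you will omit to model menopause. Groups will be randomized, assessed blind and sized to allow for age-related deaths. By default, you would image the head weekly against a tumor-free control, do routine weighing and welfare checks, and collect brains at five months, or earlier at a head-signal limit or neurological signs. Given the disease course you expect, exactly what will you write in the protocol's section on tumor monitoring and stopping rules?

Without estradiol I expect slow, patchy growth, with some mice never developing brain disease. But I can't assume dormancy everywhere else: FGFR1 amplification can support growth under estrogen deprivation, and intracardiac injection seeds the whole arterial circulation of an immunodeficient mouse. Five months leaves time for lesions in bone, adrenals or liver.

Head signal only tells me that live cells somewhere in the head received luciferin. Skull or jaw deposits would light up too, and a jaw lesion could impair eating, especially with timed access to food. A dark head could mean dormancy, failed injection or a mouse whose disease is all below the neck. The tumor-free control only sets background.

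Would routine checks cover that gap? Weight loss could be blamed on diet, and stiffness on age, so a femoral or spinal lesion might progress to fracture or paralysis. I don't know how often this line will do that without estradiol, but the mice are already anesthetized weekly, so imaging the body costs little. Head-only monitoring leaves an avoidable risk of painful, undetected disease. I'll write the following, with the limits agreed with our veterinarian before injection:

"Metastases may develop inside or outside the brain. Mice will undergo weekly whole-body bioluminescence imaging, dorsal and ventral, with head and extracranial regions quantified separately against a tumor-free control. Welfare will be checked daily, including gait, limb use, breathing and ability to eat. Weight and body condition will be recorded twice weekly at the same point in the feeding cycle.

"Mice will be euthanized at five months, or earlier upon reaching the preset head or extracranial signal limit, or showing any of the following: neurological signs, paresis, persistent lameness or pain, suspected fracture, labored breathing, abdominal distension, inability to eat or drink, 20% weight loss from baseline, or body condition of 2/5 or less. Identical rules apply to both groups, and the reason for each removal will be recorded. Brains will be imaged ex vivo at collection to distinguish brain from skull or jaw disease."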